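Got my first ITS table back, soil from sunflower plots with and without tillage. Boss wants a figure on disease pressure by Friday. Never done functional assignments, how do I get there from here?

Match your genera to the FungalTraits database and plot the percentage of reads from putative plant pathogens in each plot. That is about a day's work. Label it "relative abundance of putative pathogens", because soil DNA alone cannot measure disease pressure.

First check that your table has taxonomy. If not, ask the provider for it, or classify the sequences against UNITE in DADA2 or QIIME 2. Remove non-fungal reads, contaminants evident from the blanks, and samples far shallower than the rest, typically below 5,000 reads.

Download the FungalTraits genus spreadsheet and join it by genus using R or Excel's XLOOKUP. Strip prefixes such as "g__" first, or nothing will match. Sum the reads whose primary lifestyle is plant pathogen, divide by each sample's total fungal reads, and note how much stayed unassigned. FUNGuild is a good alternative if your lab already uses it, keeping only the "probable" and "highly probable" assignments.

Before plotting, inspect the ten biggest contributors and look up their hosts. Fusarium and Alternaria often dominate but include many harmless strains, so see whether the result holds without them. Do the same for specialists on weeds, moss or other crops, since the label only means that a genus attacks some plant. Then pull out genera containing sunflower pathogens, particularly Sclerotinia, Verticillium, Macrophomina, Diaporthe and Plenodomus, and BLAST the abundant sequences. Downy mildew is an oomycete and is largely missed by fungal primers, so its absence means nothing.

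I would make two panels, one showing the total pathogen share by tillage treatment, with a point per plot, and one showing the sunflower-relevant genera. Average subsamples within plots, since plots are your replicates. Compare treatments with a linear model on logit-transformed proportions, including block if you have one. Bear in mind that no-till concentrates residue near the surface, so put sampling depth in the caption.

If the crop is still standing, score symptoms on 30 to 50 plants per plot, or ask for existing field records. Those would give your boss direct evidence of disease to set beside the sequences.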